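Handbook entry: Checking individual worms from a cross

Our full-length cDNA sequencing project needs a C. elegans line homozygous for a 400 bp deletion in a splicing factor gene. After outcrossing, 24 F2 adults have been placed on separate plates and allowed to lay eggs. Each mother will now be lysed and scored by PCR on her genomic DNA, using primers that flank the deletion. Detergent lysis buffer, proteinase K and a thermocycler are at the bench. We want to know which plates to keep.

Use the ordinary proteinase K lysis. A warm digestion is a problem when the goal is intact RNA, which can degrade substantially during the incubation with no fall in yield. Worms for that purpose are bead-milled without predigestion. Here the template is genomic DNA, which comes through digestion well, so the state of the RNA has no bearing on the result.

1. Add fresh proteinase K to the lysis buffer at 0.1 mg/mL and dispense 5 µL per PCR tube. The enzyme and detergent open the worm and free its DNA from protein.
2. Pick one mother into each tube and confirm the transfer under the microscope, since a missed worm gives a blank lane. Label the tube to match her plate so that you can recover her offspring.
3. Freeze at −80°C for at least 10 minutes to help crack the cuticle.
4. Incubate at 60°C for 60 minutes to digest the tissue.
5. Heat at 95°C for 15 minutes. This matters because any proteinase K left active will destroy the polymerase.
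6. Use 1 to 2 µL of lysate in a 25 µL PCR. Include wild-type, known mutant and no-template controls to identify the bands and reveal contamination.
7. Separate the products on an agarose gel. A long band alone indicates wild type, both bands indicate a heterozygote, and a short band alone indicates a candidate homozygote.
8. Keep the candidate plates and test their progeny with one primer inside the deleted region. A short product can outcompete a long one and disguise a heterozygote. True homozygotes give no product in this second reaction, while the wild-type control does.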